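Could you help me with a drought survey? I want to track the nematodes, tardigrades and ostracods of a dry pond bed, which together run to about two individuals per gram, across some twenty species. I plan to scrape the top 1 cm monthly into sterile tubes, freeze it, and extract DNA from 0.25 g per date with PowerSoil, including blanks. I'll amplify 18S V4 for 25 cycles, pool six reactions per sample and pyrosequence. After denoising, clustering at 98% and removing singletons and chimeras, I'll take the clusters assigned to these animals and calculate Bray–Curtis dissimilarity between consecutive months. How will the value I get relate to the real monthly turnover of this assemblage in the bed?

An extraction reports only what was in the material put into the tube. At two individuals per gram, 0.25 g contains half an animal on average. With random scattering, roughly 61% of your portions will hold none, 30% one and 9% two or more. Clumping will make empty portions even commoner.

Your dissimilarity will therefore mostly measure sampling luck and will generally overstate turnover. One animal can dominate the animal reads one month, followed by a different species or nothing the next. Even an unchanged assemblage will often give values near 1, or undefined values when both samples are empty. Loose DNA and fragments may supply some reads, but these need not represent the current residents. Pooling six PCRs cannot recover animals that never entered the extraction.

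Instead, pool scrapes totalling roughly 100–200 g per sample, giving a few hundred individuals, and separate the animals by sieving and flotation before extracting DNA. Take several independent samples on each date, so you can judge between-month dissimilarity against the same-day value.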